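Use this procedure between probe-set summarization and differential expression testing on high-density Affymetrix arrays. After RMA or dChip, log ratios can still curve away from zero with intensity, and MAS 5.0 leaves stronger curvature. After RMA, this skew is typically small in fold-change terms, yet correcting it can add significant genes or, without a fold-change cutoff, sometimes remove most of them.

Skew that differs among arrays inflates replicate variance, hides true changes and produces false hits. The curvature left by RMA is probably technical, since it also appears between replicates. Some curvature between groups could instead be real, abundance-dependent change, which correction would erase.

Before testing, plot the difference between group means of log2 expression (M) against their average (A). Also plot each array against the reference defined below. Look for bends away from M = 0, which ordinary scatter plots show less clearly.

If the trends bend, apply global rank-invariant set normalization. On these arrays it flattens the skew, usually lowers replicate variance and preserves fold changes when up- and down-regulation are unbalanced.

1. Take the log2 matrix and remove control probe sets, leaving N rows.
2. Select about 5,000 invariant probe sets for arrays with more than 20,000. Sets of 500 or fewer give erratic curves. One way to select them is to rank rows within each array and discard the (N − 5000)/4 with the highest rank variance across arrays, re-ranking the survivors and repeating for four rounds in total.
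3. Define each probe set's reference r as its mean across arrays, trimming 25% from each end.
4. For each array's values x, calculate M = x − r and A = (x + r)/2. Fit a lowess curve f(A) to M on the invariant set, with span 0.25. Check that it tracks those points, widening the span toward 0.5 if intensity coverage is uneven.
5. Interpolate the curve for every probe set and replace x with x − f(A).

Compare replicate variance, known positives and hit lists before and after correction. Flatter plots and some variance reduction follow from the fitting itself and cannot show which hits are true. Keep conclusions that survive, and test important lost or gained hits by qPCR with external standards.

The correction applies to human clinical, mouse and cell-culture samples. On other platforms, or where most genes may change, make the plots anyway, but check against external standards before adopting it. By default, keep the standard analysis when the plots are flat, and test the corrected values when they bend.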